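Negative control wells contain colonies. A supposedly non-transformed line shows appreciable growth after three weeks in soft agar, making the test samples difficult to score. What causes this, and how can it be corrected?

The likeliest cause is cell clumps or overcrowding at plating. Inspect fresh wells the next morning, since clusters present that early are aggregates.

- For clumping, trypsinise fully, use a 40 µm strainer and seed about 5,000 cells per 35 mm well.
- Flat, spreading growth means cells reached the plastic. Use a fully set, unbroken 0.6% base beneath 0.35% top agar.
- If single cells form true spheres, suspect drift or cross-contamination. Thaw an early passage, keep it subconfluent, and check STR identity and mycoplasma.
- Rich medium can support background growth, so compare lower serum or growth factor concentrations. For mammary epithelial cells expressing TERT, small T and oncogenic RAS, try withholding EGF, insulin and hydrocortisone for the first three days.

Run old and fresh stocks beside a positive control, scoring above a fixed diameter, such as 100 µm. If authenticated early cells still grow, choose another negative line.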